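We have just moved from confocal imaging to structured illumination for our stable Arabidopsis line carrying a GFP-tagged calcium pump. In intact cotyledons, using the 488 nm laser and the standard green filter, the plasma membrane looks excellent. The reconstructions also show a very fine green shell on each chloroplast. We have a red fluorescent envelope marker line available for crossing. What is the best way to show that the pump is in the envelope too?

Most people would cross in the marker and look for overlap at the highest resolution available. That could give a convincing picture of the wrong answer. Chloroplasts give off some green light of their own, even though chlorophyll peaks far into the red, and it can appear as a shell. Better resolution does not remove that light, and overlap does not identify it. You need to show that the shell is GFP.

1. Put wild-type cotyledons through the same acquisition and reconstruction, keeping power, gain and display limits fixed. Any shells there are background. This effect has only been described qualitatively in a narrow range of samples, so check its strength in yours.
2. Take the tagged line to a microscope with fluorescence lifetime imaging, even if its resolution is lower. This step matters most. In the green channel, compare the shell with clearly labeled plasma membrane and with the inside of the chloroplast. GFP usually falls around 2–3 ns and chloroplast background tends to decay faster, but use your own cells as the standard. A spectral confocal is the alternative, with GFP and wild-type chloroplasts as unmixing references.
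3. On a tunable system, scan excitation and emission and reimage where GFP best exceeds background. Try 482 nm with collection at 525–542 nm first, although your optimum may differ.
4. Make sure the plasma membrane is still bright. If it is and the shell has gone, or if the shell lacks GFP's lifetime, call the shell autofluorescence. That still leaves room for undetectable traces of pump.
5. If the shell passes, make your cross or use immunogold to separate envelope labeling from adjacent cytosol and membranes. A hit in an envelope proteome adds little, given contamination by plasma and vacuolar membranes.

Meanwhile, report the plasma membrane location, describe the shell as possible autofluorescence, and make no claim about chloroplast calcium transport.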